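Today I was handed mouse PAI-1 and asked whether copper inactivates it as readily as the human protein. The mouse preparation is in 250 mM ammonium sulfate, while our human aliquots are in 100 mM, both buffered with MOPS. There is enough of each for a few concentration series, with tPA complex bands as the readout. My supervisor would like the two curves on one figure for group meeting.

Used as supplied, these samples could give me a salt effect that looks like a species difference. Ammonium sulfate stabilises human PAI-1 but also blunts copper inactivation, moving the 30-minute midpoint from around 150 µM at 100 mM salt to over 1000 µM at 250 mM. Those figures are approximate, and for mouse protein the masking is only a possibility I must test.

I will hold both cold in high salt, then bring each to 4 µM in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, just before the challenge. They will get zero or 5–1000 µM pH-corrected CuSO₄ for 30 minutes at 37 °C, followed by equimolar tPA and non-reducing SDS-PAGE. A parallel series at 250 mM will show whether salt hides the response.

Each background-subtracted band gets divided by its own protein's incubated copper-free control. Baseline stability may also differ, so I will measure half-lives with and without copper, calculate each rate as ln 2 divided by the half-life, and compare the increases that copper causes.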